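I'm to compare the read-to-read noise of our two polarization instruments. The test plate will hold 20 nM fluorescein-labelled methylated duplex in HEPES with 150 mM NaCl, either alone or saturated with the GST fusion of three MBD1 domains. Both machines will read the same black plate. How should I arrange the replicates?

This protein has several binding domains on one chain. Linking domains can strengthen their weak attraction to any oppositely charged partner until the intended target no longer stands out. That is probably why tandem MBD1 can show essentially no methylation preference at 150 mM NaCl. To separate fully methylated from hemimethylated DNA, I'd start at 400 mM with 1.5 µM protein and check both probes, since labs' results differ.

But lost preference matters only when there are two things to tell apart. I have one probe, and just need it to tumble slowly. Whether it is held by its methyl groups or its backbone, both machines see the same complex.

The buffer stays. I'll fill sixteen free and sixteen bound wells, let them equilibrate, and read them ten times on each machine, alternating between the two. Then I'll compare the within-well standard deviations.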